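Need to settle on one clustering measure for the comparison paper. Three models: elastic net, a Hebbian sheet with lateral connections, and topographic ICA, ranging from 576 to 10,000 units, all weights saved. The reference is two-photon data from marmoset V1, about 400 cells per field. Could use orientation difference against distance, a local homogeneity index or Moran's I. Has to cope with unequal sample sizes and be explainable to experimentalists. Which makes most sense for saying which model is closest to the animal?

Use orientation difference against distance, but first check that each model's grid can stand in for cortex, which requires smooth global retinotopy. Topographic ICA is usually only locally retinotopic, so its domains can vanish in visual space. For each model, compute the curve between fitted receptive field centers too. No clustering there counts against a primate-like map, however good the grid looks, provided you can detect synthetic domains with the same unit count and realistic scatter.

Experimentalists already read these curves, they show both the strength and scale of clustering, and sample size mainly affects their noise. Plot mean absolute difference, wrapped to 0 to 90°, with a shuffled baseline, which should be near 45°. For models that pass:

- Express distance in map periods, since the models have no physical scale. If your fields are too small to estimate the period, use a published marmoset value and check sensitivity to it.
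- Measure model preferences with gratings where possible, using the same tuning fits and inclusion criteria as for the cells.
- Sample model windows matching the imaging fields in extent, subsample to a common count, and add noise matching the data's split-half error.
- Use about ten bins out to one period, or as far as the fields allow, and rank models by RMS deviation from the marmoset curve.
- Bootstrap over animals or fields and training seeds, since cell pairs aren't independent.

Also compare each marmoset field with the average of the others. That tells you how close a model could reasonably get, and when to call a tie.

Local homogeneity is better for relating individual cells' tuning to map position, but depends on kernel width and sampling density. Moran's I suits a simple test for clustering, though it needs adapting for circular data.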